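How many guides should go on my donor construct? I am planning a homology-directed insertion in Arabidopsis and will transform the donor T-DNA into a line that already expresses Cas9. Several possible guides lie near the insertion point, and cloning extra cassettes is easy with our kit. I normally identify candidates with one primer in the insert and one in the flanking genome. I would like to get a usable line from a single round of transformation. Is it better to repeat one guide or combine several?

Start with one cassette of your best guide. When that already targets well, either of your options can leave cutting no higher and make precise insertions several times rarer. Your usual PCR would not warn you, because plants with one good junction can remain plentiful as fully correct alleles decline.

Here is how I would proceed.

1. Find the best guide by transforming each separately into your actual Cas9 line and measuring indels in around twenty plants. A star performer in an all-in-one vector can disappoint there.

2. Put that guide on the donor once, and resist adding a backup.

3. Use your junction PCR to find candidates, then amplify with both primers outside the homology arms. Only the correct full-length allele counts as precise. Record both rates, but base decisions on the precise one. This step matters most, because the junction rate predicts usable yield poorly.

4. Stay with the construct if a few percent of transformants are precise. If targeting is poor, or you cannot test guides, extra cassettes may help. Three identical copies or four different guides are reasonable options, while merely doubling may do nothing. Try your second-ranked guide by itself too, and include the starting construct in the same round. Repeating the U6 promoter seems to be fine.

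5. Plan on about 3/p transformants, with p as the precise fraction, for a 95% chance of at least one success. At 3%, that is 100 plants.

6. If you do add cassettes, verify that indels and precise events really increased. Use Fisher's exact test for two constructs' precise counts, or a trend test across cassette numbers.

Treat this as a working rule. It rests on few loci and few events, mostly with overlapping guides, and not every lab sees the same thing. Stronger Cas9 expression could change the answer, so check it with a side-by-side transformation in your own line.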